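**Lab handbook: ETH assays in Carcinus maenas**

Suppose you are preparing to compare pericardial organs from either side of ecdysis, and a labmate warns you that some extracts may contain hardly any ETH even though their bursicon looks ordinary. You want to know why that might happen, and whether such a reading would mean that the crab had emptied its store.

It need not mean release, because even intermolt organs can give roughly one twentieth of their ETH when removed incompletely. ETH lies mainly on the bars flanking the branchiocardiac veins, while bursicon is spread widely. Leaving those bars behind is the probable explanation, although overall tissue loss could play a part.

1. Take intact organ pairs from three to five intermolt crabs. Keep one of each pair whole, and divide the other into vein regions and remainder. The whole organ shows what the pieces should total.

2. Assay both peptides in each extract. A remainder that retains bursicon but loses ETH would mean that bursicon cannot certify recovery.

3. Inspect experimental organs before extracting them, and discard incomplete ones on appearance alone. Try this remedy first, because molting tissue tears easily and selecting by ETH value would bias the answer.

4. Claim depletion only when completeness is confirmed at both stages, since a true fall at ecdysis remains unproven. In every other case, record the amounts recovered without a percentage, whatever bursicon does.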